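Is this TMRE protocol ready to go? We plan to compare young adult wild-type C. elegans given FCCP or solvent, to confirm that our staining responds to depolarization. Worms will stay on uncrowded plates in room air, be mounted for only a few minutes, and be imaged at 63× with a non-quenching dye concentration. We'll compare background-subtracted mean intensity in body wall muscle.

Best answer: People will ask whether dye released from quenching could brighten depolarized cells, but your concentration rules that out.

A closer question is whether an average over the whole cell collects light from anything besides its intended target. That misleads when a treatment creates extra stainable objects in one group. After severe hypoxia, for instance, TMRE stains mitochondrial protein aggregates, even in wild-type worms. Those puncta can raise the mean and conceal depolarization, so they should be excluded and counted separately.

Your animals, however, have air throughout, and a few minutes on a slide is nothing like hours of near-anoxia. Puncta are rare in normoxic worms, so the ordinary measurement applies. Keep acquisition settings identical, take one mean per worm, and normalize to that day's solvent controls. FCCP should collapse the signal. Run it as written.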